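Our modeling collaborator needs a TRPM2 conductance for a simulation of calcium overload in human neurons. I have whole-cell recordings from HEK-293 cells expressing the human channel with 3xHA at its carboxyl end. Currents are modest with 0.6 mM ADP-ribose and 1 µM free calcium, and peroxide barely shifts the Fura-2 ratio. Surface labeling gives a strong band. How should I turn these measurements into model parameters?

A quick fit would underestimate channel activity, and the simulation could wrongly dismiss TRPM2 as a route for calcium overload. Three HA repeats at that end suppress much of the ADP-ribose current and nearly all of the peroxide response. The impaired protein still travels to the surface, so your band cannot validate it.

First, place a stop codon right after the first HA repeat and sequence the plasmid. Expect most activity to return.

Next, measure this construct alongside untagged channel and mock transfections. Repeat the peroxide imaging, then record at 0.2 and 0.6 mM ADP-ribose, keeping free calcium at 1 µM. Check that the shorter tag is still detectable after surface labeling, loading more sample if necessary.

Finally, divide peak current by capacitance, subtract the mock mean, and divide by the driving force, which is voltage minus reversal potential. This gives conductance per unit capacitance, which still needs scaling to neuronal expression. Send your collaborator the untagged values, because complete recovery with one HA has not been established.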